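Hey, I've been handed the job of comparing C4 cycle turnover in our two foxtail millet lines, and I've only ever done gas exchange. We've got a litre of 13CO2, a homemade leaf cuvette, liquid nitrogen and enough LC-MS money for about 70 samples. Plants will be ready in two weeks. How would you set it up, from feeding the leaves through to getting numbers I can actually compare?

I'd run a labelling time course at steady photosynthesis, using two lines, four replicate plants and eight times: 0, 5, 10, 20 and 40 s, then 2, 20 and 60 min. That's 64 samples, leaving six for a pilot. Early points give turnover and active malate, and late ones give the other active pools. Ask whether standards and blanks count against your budget.

Mix the 13CO2 to about 420 ppm in CO2-free air in gas bags. Your litre makes over 2,000 L, or about 20 hours at 2 L/min, which is enough if you lower the flow for long feeds. Keep the cuvette small enough to flush in a second or two, with the switching valve right beside it. Time the washout with ordinary CO2, since your analyser largely misses 13CO2.

Use a fresh, youngest fully expanded leaf for each sample, alternating lines around midday. Let it settle for 20 to 30 min at growth light and temperature, record assimilation, then switch to equally humid labelled air. Freeze it while still lit, by flooding with liquid nitrogen or freeze-clamping through a film window. Spend your two weeks practising this, because even brief shading shifts the pools.

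Grind frozen, extract about 20 mg in cold methanol, chloroform and water, and submit the aqueous phase. Request amounts and all isotopologues for malate, aspartate, alanine, pyruvate, PEP and 3-PGA. Record leaf area per weight too.

Correct for natural abundance with IsoCor. Each active pool is roughly the total amount times the plateau fraction of molecules labelled. For malate that's an upper bound, because malate outside the cycle can label slowly too. Aspartate is nearly all active and should label at a similar rate to active malate, so use it as a clock, checking that it's mostly labelled by 2 min. Regress percent unlabelled malate on percent unlabelled aspartate across individual 0 to 20 s samples, and take 100 minus the intercept as the active percentage. The gap from the plateau varies and may be small, so compare both in each line.

Fit the early rise for half-times, and use the initial slope of total 13C accumulation in malate plus aspartate as a minimum C4 flux. Compare lines per leaf area, with confidence intervals, alongside assimilation.

If the cuvette flushes too slowly, sample only at 0, 20 and 60 min with more replicates, and estimate turnover time as active pool divided by assimilation, treating it as an upper bound.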